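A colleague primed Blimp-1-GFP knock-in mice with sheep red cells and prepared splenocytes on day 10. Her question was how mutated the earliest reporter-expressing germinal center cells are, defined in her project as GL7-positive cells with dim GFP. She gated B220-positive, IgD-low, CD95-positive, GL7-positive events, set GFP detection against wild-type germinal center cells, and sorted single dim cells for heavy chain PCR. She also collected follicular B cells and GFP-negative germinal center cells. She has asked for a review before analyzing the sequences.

Her gate is suitable, and she can proceed. Requiring GL7 causes trouble when the aim is to recover all mutated Blimp-1-expressing cells, since cells apparently shed the marker as the reporter brightens. A survey of that kind would need the GL7-low bright cells as well.

Her target, however, is the GL7-positive dim stage, which lies wholly inside the standard gate. The bright cells outside it belong to a stage she is not asking about. Relaxing the gate for dim cells would only bring in a mostly germline population and pull her estimate down.

She should analyze the plates in the normal way, keeping in-frame sequences without premature stops and assessing only bases with quality scores of at least 30. Mutation load is 100 times the number of germline mismatches divided by the number of bases assessed. Her follicular cells give the background error, and her GFP-negative germinal center cells provide the mutated comparison. She should report the result as describing the GL7-positive dim population, just as she defined it.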